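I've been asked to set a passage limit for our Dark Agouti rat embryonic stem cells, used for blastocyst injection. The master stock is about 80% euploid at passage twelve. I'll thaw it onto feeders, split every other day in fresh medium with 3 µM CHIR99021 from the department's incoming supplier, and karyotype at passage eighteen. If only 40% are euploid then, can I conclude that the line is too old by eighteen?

Two things would have changed between those counts, the cells' age and the origin of an ingredient. Products that pass the same quality test can carry different extras, whose effects are then put down to biology. I remember that empty plasmid can pass an endotoxin assay and still slow mouse tumours. The sequence gets blamed, although the activity mostly disappears with detergent extraction and is probably a contaminant's.

For me, passage number would be the convenient culprit, and the inhibitor the unexamined preparation. I could set the limit far too low and retire usable cells, while keeping the reagent that harms them.

So that result wouldn't establish ageing. A change of CHIR99021 supplier alone can produce a fall this large in about three passages, even in young rat cells that keep growing well. Comparable stated purity doesn't prevent it, though impurities haven't been proved responsible. I'll reserve some old compound and divide the thaw between media that differ only in source. After three passages, and again at eighteen, I'll score about 55 coded metaphases per arm. A fall confined to the new product would implicate it, and we'd return to the proven source and unexposed cells. Our injection stock won't switch before I know.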